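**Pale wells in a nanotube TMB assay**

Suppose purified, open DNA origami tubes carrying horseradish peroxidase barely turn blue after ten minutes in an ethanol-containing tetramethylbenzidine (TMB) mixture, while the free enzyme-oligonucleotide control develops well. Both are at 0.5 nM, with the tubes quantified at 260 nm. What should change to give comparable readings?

Equal molarity does not ensure equal activity. Open tubes can be severalfold slower than free conjugate, especially in TMB with ethanol, possibly because the DNA reading includes empty tubes. Findings vary between laboratories, and some closed cages are much faster than free enzyme, so determine the dose for your own preparation.

**Set up one plate.** Keeping TMB, ethanol, salts and pH identical, include:

- Loaded tubes from 0.05 to 20 nM.
- A reference of 0.5 nM conjugate plus tubes without capture strands.
- Tubes without capture strands that have been through loading and purification. Appreciable colour here signals leftover enzyme, so clean up the samples again before continuing.

**Calculate the dose.** Subtract blanks from the initial slopes and keep the range where slope is proportional to concentration. Divide the tubes' slope per nM by the reference's slope per nM to obtain r. The required concentration is 0.5 nM divided by r, so an r of 0.1 would call for 5 nM.

**Resume the assay.** Verify the ten-minute colour at that dose, then prepare enough to cover replicates and cleanup losses.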